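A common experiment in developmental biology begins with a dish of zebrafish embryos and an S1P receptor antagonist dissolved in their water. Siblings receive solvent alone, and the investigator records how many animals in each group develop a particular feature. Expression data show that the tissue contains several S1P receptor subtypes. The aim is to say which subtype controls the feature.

An embryo's response depends on how much drug enters, which fish receptors it blocks, and what those receptors do. A mammalian selectivity label establishes none of these, so the counts alone cannot identify a subtype.

We therefore need a phenotype whose cause is known. Injecting one receptor's mRNA at the one-cell stage supplies it, provided the resulting defect is reproducible. A drug that blocks this receptor should make the defect rarer. Treat from 5.5 to 24 hours post fertilization and calculate:

Rescue = fraction affected in vehicle − fraction affected in drug.

Selectivity also means sparing other subtypes, so repeat this for each receptor separately. Choose the drug and dose that give clear rescue for your target alone.

Expect the outcome to depart from the labels. TY52156, nominally an S1PR3 blocker, selectively rescues S1pr1 at 100 µM. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, whereas 50 µM JTE013 fails to rescue S1pr2.

This evidence is limited and indirect, and it says nothing about untested receptors. Confirm the final assignment with a knockout.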